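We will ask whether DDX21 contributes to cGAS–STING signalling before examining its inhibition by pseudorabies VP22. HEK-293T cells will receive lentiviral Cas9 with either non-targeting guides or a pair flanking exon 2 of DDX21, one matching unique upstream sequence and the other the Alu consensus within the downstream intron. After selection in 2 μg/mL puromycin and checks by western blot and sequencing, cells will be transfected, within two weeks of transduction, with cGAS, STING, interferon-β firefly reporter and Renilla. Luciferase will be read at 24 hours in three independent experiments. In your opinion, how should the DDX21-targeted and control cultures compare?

From the cell's point of view, the two guides are very different. The upstream guide directs Cas9 to one locus. The downstream guide recognises an Alu consensus, and the human genome contains about a million Alu elements. Many have diverged, but even if only 1% retained a usable target and PAM, there would be roughly ten thousand sites. Cas9 cannot distinguish the copy in DDX21 from the rest.

Within the first days of expression, the cell therefore suffers breaks across all its chromosomes. Accurate repair restores the targets, and continuously expressed Cas9 cuts them again. Dozens of simultaneous breaks can be lethal, so the likely burden is far beyond what would be needed to spoil the comparison. Large T antigen blunts p53 in HEK-293T cells, but cannot make fragmented chromosomes segregate. The cells arrest or die through failed mitoses, while non-targeting controls experience no such damage. Loss of DDX21 could itself slow growth by impairing ribosome production, but that is a much smaller and slower effect.

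Puromycin removes untransduced cells while Cas9 removes those with an active Alu guide. Whatever remains by two weeks will be enriched for cells that have lost or silenced Cas9 or that guide, and these will mostly retain DDX21. A western blot and local sequencing cannot certify the rest of the genome, and Renilla normalisation cannot make dying cells comparable with healthy ones.

The DDX21-targeted cultures should largely die during or soon after selection, while controls grow and give strong reporter induction. There will probably be too few healthy cells to assay, and any luciferase difference will say nothing reliable about DDX21. The Alu guide should be replaced with a unique intronic or coding guide checked against the whole genome. Because DDX21 supports growth, partial or inducible depletion with a resistant cDNA rescue is a sensible design.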